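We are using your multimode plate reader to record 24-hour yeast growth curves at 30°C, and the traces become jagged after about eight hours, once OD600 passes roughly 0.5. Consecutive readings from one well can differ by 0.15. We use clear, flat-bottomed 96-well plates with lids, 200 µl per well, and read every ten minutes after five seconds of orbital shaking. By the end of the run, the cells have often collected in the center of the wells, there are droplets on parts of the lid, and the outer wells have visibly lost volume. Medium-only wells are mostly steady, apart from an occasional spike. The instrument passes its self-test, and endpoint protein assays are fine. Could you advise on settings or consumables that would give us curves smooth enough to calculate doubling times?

The most likely cause is cells settling unevenly, since brief orbital shaking gathers yeast in the center of the well, under the beam. Condensation and evaporation probably add the spikes and drift. Your reader itself sounds fine.

1. Shake continuously between readings, using double orbital or linear mode if available. Otherwise, shake for at least 60 seconds before each read. Start around 400 to 600 rpm at 1 to 2 mm amplitude, reduce the volume to 150 µl, and average several positions per well if your model allows.

2. Prevent condensation by prewarming the plate, lid and medium, and setting the upper heater 1 to 2°C warmer if supported. Alternatively, coat the lid with 0.05% Triton X-100 in 20% ethanol and dry it in a sterile hood.

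3. Limit evaporation by filling the perimeter wells with water and using the inner 60.

To confirm the cause, read a finished plate, reread it with a dry lid, then pipette to resuspend and read again. The step that changes the readings most identifies the main problem. If cells still clump, try an unshaken run from a well-mixed inoculum, which often settles as an even layer.

Your existing curves may already give doubling times. Fit the natural log of blank-subtracted OD between about 0.1 and 0.4 against time, then divide 0.693 by the slope.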